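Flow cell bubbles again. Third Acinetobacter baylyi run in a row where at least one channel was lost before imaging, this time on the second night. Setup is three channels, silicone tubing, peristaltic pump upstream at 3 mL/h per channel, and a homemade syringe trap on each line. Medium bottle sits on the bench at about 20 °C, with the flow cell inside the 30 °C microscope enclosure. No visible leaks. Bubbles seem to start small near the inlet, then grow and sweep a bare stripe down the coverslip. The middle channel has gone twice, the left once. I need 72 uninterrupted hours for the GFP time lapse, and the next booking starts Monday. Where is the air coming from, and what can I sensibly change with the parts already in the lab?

The air is most likely coming out of the medium as it warms from 20 to 30 °C. If your traps are outside the enclosure, the gas appears after them, which fits bubbles growing near the inlet.

Keep the bottle at 30 °C or a few degrees above, vented through a sterile filter, and let it equilibrate overnight. Autoclaved medium cooled only to that temperature is ideal. Move the traps inside, upright and close to the inlets, with a coil of tubing before them so that any warming happens upstream. Keep the final connections short, since silicone passes gas.

The next suspect is suction, which can draw air through joints without any liquid leaking. Raise the medium bottle above the pump and put the waste outlet 10 to 20 cm above the flow cell for slight back pressure. Reseat the connectors and trap seals, especially on the middle line.

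Before Monday, prime thoroughly and run sterile medium at temperature for 48 hours if you can. Bubbles appearing before the pump suggest a loose fitting. If one channel still fails, swap its line with a neighbour's to see whether the fault follows the tubing or stays with the cell.

For the real run, check trap levels daily and image your key condition in two channels, with several positions each.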